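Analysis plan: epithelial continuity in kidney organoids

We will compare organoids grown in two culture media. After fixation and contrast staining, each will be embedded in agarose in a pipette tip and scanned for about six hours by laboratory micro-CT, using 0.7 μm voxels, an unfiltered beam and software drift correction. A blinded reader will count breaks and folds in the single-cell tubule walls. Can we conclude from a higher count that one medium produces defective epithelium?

That conclusion first requires a check that imaging is not adding to the count. In early chick embryos mounted in cocoa butter, submicron scans through a bare tube can give more blur, more membrane collapse and less signal from a single-cell layer than scans through a reflective wrap. Radiant heat from the source is the likely explanation. Whether organoids in agarose benefit similarly has to be established for our samples.

The risk matters because a thinner but intact wall might fade or fold more readily and be counted as defective. Blinding would not remove that bias, and drift correction aligns entire images without reversing deformation. We will therefore add the following steps.

1. Spare organoids from each medium will be mounted exactly as the study samples are.
2. Three layers of aluminised Mylar, about 120 μm combined, will be wound around the holder. As this also filters the X-rays, exposure will be chosen with it in position.
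3. For each medium, one spare will be scanned wrapped first and bare second, and another in the reverse order. Settings will be identical, with reference-scan drift correction throughout.
4. Wall sharpness and signal will be the main criteria, because a fold created in the first scan may survive into the second.
5. If wrapping is better in both orders, both groups will be wrapped. If bare scans are just as good in both, we will use bare holders. If second scans are always worse, we will suspect cumulative damage and will not read the outcome as showing that wrapping is useless.
6. A subset will be imaged by confocal microscopy before CT preparation. Even wrapped chick embryos shrink and have collapsed lumens, and a wrap cannot reverse damage that precedes the scan.

We will fix one acquisition protocol after these checks, and attribute a difference to the medium only if it appears under that protocol and agrees with the confocal subset.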